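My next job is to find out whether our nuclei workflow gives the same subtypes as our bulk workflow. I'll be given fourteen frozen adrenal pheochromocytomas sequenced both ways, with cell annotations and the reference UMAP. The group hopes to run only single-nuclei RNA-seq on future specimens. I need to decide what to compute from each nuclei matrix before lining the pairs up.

Adding up every nucleus is my first instinct, as bulk includes every cell type. Most pairs should then cluster together. However, normal nuclei sometimes split a pair that a neoplastic-only sum reunites, and I could wrongly blame the whole workflow. Other labs' results don't all agree, so I'll compute both sums and measure which tracks our fourteen bulk profiles better in subtype and correlation. That one becomes our default. For future specimens without bulk, I'll still generate both and mark the subtype uncertain whenever they conflict.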